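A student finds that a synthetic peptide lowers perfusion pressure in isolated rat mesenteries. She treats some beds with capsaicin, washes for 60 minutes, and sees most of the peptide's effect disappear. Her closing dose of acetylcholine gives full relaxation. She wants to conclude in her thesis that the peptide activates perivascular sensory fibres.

**Does the acetylcholine response justify her conclusion?**

No. Calcitonin gene-related peptide released by capsaicin can shut down nearly all stimulated endothelial nitric oxide (NO) synthesis by that time. Prostanoids take over and hyperpolarization continues, so acetylcholine looks normal. A peptide acting through endothelial NO could give her exact traces.

**How can she expose the hidden loss?**

She should give companion beds 10 µM indomethacin, starting 15 minutes ahead, contract them with 70 mM KCl substituted for sodium, and apply 100 nM acetylcholine for one minute. Potassium alone leaves prostanoids working. She tests before treatment and 60 minutes after capsaicin or vehicle. Reduced relaxation despite an intact response to the NO donor SNAP (300 nM, two minutes) indicates an endothelial deficit.

**What would support a neural action?**

Capsaicin should still reduce the peptide's percentage relaxation relative to vehicle when both groups have matched phenylephrine tone, indomethacin and at least 45 minutes of 100 µM nitro-L-arginine. If that gap closes, NO loss could explain her finding, although nerves and NO might act in series.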